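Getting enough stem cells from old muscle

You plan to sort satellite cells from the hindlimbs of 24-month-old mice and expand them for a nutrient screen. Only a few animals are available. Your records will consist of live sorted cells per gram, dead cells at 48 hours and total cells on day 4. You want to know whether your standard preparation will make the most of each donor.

These counts reflect both what the muscle contained and how its cells withstood isolation. In adult mice, dissociation sets off p38 and JNK signaling, and preparations lacking SB202190 and SP600125 give fewer cells with weaker survival and growth. Watch for the same loss in old donors, although the drugs' benefit there is not established.

To test it, halve the muscle from each of several mice. Give one half 10 µM SB202190 plus 2.5 µM SP600125 for digestion, lysis, staining and sorting, dropping to a tenth for collection and rinses. Give the other equivalent DMSO, with the same digestion and gates. Keep to these compounds, as their effect may extend beyond the two kinases. Compare yields, then seed equal numbers in drug-free medium for the later counts. An improvement shows that the treatment helps without identifying the mechanism.

Make the pair routine if the gain holds across donors. If it does not, stain cells fixed 40 minutes into digestion for phospho-HSP27 and phospho-c-JUN. Repeat with new stocks if either signal fails to fall, and proceed without the drugs if both fall.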